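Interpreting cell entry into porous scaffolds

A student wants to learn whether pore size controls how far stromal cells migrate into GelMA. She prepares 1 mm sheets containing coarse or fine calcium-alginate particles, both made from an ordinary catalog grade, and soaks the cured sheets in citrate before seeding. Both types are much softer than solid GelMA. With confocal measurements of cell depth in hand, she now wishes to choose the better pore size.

This comparison requires vacant pores, which softness cannot establish. Citrate liquefies alginate, but long chains, around 170 kDa even in low-viscosity grades, can remain inside GelMA. Before comparing depths, remake the sheets with alginate reduced to about 16 kDa by stirring at 80 °C for three days, then dialyzed (3.5 kDa cutoff) and freeze-dried. Leach them without cells for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline, and rinse. Because success differs across laboratories, confirm that fluorescein-labeled alginate disappears from the sheet's center, using unheated alginate as a control.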